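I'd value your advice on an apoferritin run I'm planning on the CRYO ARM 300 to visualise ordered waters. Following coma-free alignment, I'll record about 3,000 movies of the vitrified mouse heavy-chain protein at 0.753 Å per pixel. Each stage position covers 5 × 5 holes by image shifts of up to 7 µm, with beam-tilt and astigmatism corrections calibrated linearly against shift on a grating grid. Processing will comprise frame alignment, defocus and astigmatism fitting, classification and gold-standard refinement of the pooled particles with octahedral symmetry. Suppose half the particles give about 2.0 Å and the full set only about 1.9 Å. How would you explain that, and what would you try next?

I'd start with how much doubling the particles ought to buy. Resolution improves slowly, with 1/d² rising by 2 ln(2)/B for each doubling. Going from 2.0 to 1.9 Å implies a B-factor of roughly 50 Å², a crude estimate from two rounded numbers, but a respectable one for apoferritin. Your Nyquist limit is about 1.5 Å, so you haven't run into that.

Could residual coma in the outer holes be capping the resolution? Uncorrected shifts of 7 µm would be damaging, but you are compensating for the beam tilt, which is largely linear in shift, and fitting astigmatism afterwards. Badly corrected outer holes would make up much of the dataset, and I'd then expect a poorer resolution or a smaller gain on doubling. Small residuals may contribute to the B-factor, as beam-induced motion does, but there is no plateau here that needs explaining.

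Another doubling would only take you to roughly 1.8 Å, so improving the signal per particle is the better investment. I'd run particle polishing and per-particle defocus refinement, then refine magnification anisotropy and higher-order aberrations, grouping by hole position for beam tilt as usual.

The pattern is the ordinary diminishing return from adding particles. Do those refinements before collecting more, and start modelling waters, since many well-ordered ones should already be visible at 1.9 Å, keeping those with sensible hydrogen-bond geometry and density in both half-maps.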